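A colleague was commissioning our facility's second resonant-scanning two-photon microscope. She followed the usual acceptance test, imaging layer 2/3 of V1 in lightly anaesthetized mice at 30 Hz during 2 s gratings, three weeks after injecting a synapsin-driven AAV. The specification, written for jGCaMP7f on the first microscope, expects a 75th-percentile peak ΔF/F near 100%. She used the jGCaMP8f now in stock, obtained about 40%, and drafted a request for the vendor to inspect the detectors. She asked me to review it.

Hold the request, because this amplitude is expected. Multiply the specification by the indicator's ratio to jGCaMP7f: about 0.4 for jGCaMP8f, 0.85 for jGCaMP8m or 1.9 for jGCaMP8s. Her target becomes 40%. All three give larger single-spike signals than jGCaMP7f, but that does not predict grating responses. At 30 Hz, jGCaMP8f's brief peaks fall between frames, and its signal probably builds up less during spike trains. The ratios are approximate and specific to this stimulus and frame rate, so confirm by imaging the same mice on the first microscope with matching settings.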